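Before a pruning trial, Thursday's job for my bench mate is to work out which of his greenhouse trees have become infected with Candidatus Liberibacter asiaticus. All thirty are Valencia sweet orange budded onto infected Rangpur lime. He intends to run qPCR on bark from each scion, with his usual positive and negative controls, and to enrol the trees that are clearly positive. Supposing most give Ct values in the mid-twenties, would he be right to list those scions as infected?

He would, and his plan passes review as written. Bark results can mislead when the scion is an Oceanian citrus on infected rootstock. There the stem can test positive right to the tip although leaves and forced regrowth are negative and budwood transmits nothing, so the plant is kept and judged on those three tests. His scions, however, are Valencia. Sweet orange is susceptible, and on this rootstock its positive stems agree with both leaf infection and transmission. He should record the clearly positive scions as infected and enrol them in the pruning trial.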